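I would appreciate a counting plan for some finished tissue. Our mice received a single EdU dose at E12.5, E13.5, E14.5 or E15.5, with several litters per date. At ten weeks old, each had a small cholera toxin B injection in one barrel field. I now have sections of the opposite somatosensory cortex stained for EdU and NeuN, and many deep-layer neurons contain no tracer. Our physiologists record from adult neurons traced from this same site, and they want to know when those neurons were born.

Your tissue suits the question, and ordinary double-label counting will answer it.

Untraced neurons cause trouble when they are assigned a class. For example, calling everything missed by a small subcortical injection intra-telencephalic sweeps in the non-callosal E12.5 cohort and can invert the apparent birth order. A census of that class requires filling the callosum in pups, before transient axons disappear. Your population, though, is the adult neurons traced from one cortical site. Each member identifies itself by containing tracer, and cells that withdrew their axons in infancy fall outside the question.

1. Inspect each injection. Keep animals whose deposit matches the physiologists' site and stays out of the white matter, where passing fibers could take it up.
2. Choose evenly spaced sections through the region used for recording, and draw layer boundaries from the NeuN stain.
3. Code the slides so that the counter does not know the pulse date.
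4. Fix an EdU threshold in advance. Count strongly labeled nuclei as born near the pulse, since further divisions dilute the signal.
5. Mark tracer-positive neurons with the EdU channel hidden. Then reveal it and confirm through the image stack that each labeled nucleus belongs to the marked cell.
6. For every animal and layer, divide the number of strongly EdU-positive traced neurons by the number of all traced neurons.
7. Plot that fraction against pulse date. Show individual animals, and account for litter in the confidence intervals, because littermates shared a dose.

The fractions need not sum to one, as brief daily pulses miss neurons born between them. Describe the result as the birth-date profile, over the days sampled, of adult neurons projecting to the injected barrel field. You need no further surgery.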